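If a medicated patch leaves its adhesive on your arm, you might conclude that the glue grips skin too strongly. But look at its other face. Silicone cured separately and laminated onto an acrylic drug layer bonds poorly to that layer. Cured in place, it holds better, probably because the liquid wets the acrylic before setting. So a test of one interface can really be reporting the failure of another beneath it.

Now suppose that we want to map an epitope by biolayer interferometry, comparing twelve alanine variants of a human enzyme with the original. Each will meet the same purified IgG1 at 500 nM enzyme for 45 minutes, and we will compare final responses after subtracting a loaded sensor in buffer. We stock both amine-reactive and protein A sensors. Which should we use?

Count the interfaces. We care about the outer one, but depend on an inner one, and if that yields, its failure gets attributed to the interaction on top. Enzyme meeting antibody is our skin meeting adhesive, while antibody meeting sensor is the buried join. Loss there would make a good binder look poor, and could send us after the wrong residues.

Now for something no patch could tell you. Some antibodies let go of protein A faster when they have bound antigen, with no pulling required. The buffer reference can look perfect while shedding cuts the sample's rise to a false plateau. And we can't assume that all variants would do this equally.

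Choose the amine-reactive sensors, then, and couple the antibody covalently. If you want protein A for convenience, first record each pair at 500 nM for up to two hours, beside equally loaded sensors in buffer and unrelated protein. Use capture only if there is no extra antigen-specific decline and the curves match those from covalent coupling.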